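A fine tube implanted in the brainstem lets researchers deliver drugs to narcoleptic mice and count their sudden arrests of movement. Yet implanting it and infusing only the carrier fluid can nearly abolish the arrests, possibly through stress. A drug that prevents them then has almost nothing to prevent.

Something similar troubles tests of antiviral coatings. During long wet contact, some bare stainless steel greatly reduces the amount of certain viruses that can be recovered. A good coating looks useless beside it, although both would beat inert plastic.

In each case, the control has already travelled much of the way that the treatment was supposed to go, and the experiment measures only the remainder.

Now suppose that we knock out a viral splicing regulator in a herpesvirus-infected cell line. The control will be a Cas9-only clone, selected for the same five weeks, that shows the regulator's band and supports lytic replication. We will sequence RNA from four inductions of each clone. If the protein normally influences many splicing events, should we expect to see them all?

Selection, like surgery, is a substantial experience for a control, and nothing here does the job of the unoperated mouse or the plastic. Such clones can make far less regulator than their parental cells while retaining both band and essential function. This is known from one cell line, and nobody knows why or how often it happens.

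If our control had a fifth of the normal amount, we would see a fifth of a linear effect, and possibly none of one that needs a threshold dose. We might find only the most sensitive targets, with all four replicates agreeing.

An unchanged event therefore says little until the dose is known. Induce parental cells, several controls and the knockout together, and quantify the protein on one blot against diluted parental lysate. Choose controls near the parental level, and measure splicing in the parental cells too.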